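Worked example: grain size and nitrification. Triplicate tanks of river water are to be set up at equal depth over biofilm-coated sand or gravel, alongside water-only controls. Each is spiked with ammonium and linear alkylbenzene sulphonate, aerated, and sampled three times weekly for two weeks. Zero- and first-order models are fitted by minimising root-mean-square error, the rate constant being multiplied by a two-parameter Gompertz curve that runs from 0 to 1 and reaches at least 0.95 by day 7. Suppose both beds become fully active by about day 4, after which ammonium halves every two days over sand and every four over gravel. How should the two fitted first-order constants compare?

The model describes ammonium loss as dC/dt = −kG(t)C, where G(t) is the Gompertz curve. While the biofilm is adapting, G is below one and slows the loss. Once G approaches one, the decline is a simple exponential, and k is the slope of ln C against time with its sign reversed.

Could the two lag parameters trade off against k? That would matter if G could remain well below one through most of the experiment, allowing a larger k to compensate, or if the ammonium vanished before the lag ended. Here G must reach 0.95 by day 7, leaving only about 5% room for such compensation in the second week. Both beds are also fully active by day 4, leaving four or five samples across ten days of exponential decline. That covers five half-lives over sand and two and a half over gravel. The precise shape of the lag may be poorly defined, but this cannot create or hide a twofold difference in rate.

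The constants therefore follow from k = ln 2 divided by the half-life. For sand, k = 0.693/2, or about 0.35 per day. For gravel, k = 0.693/4, or about 0.17 per day. Because the depths are equal, they can be compared directly.

The fitted constant for sand should be about twice that for gravel, consistent with finer grains offering more surface for nitrifying biofilm.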